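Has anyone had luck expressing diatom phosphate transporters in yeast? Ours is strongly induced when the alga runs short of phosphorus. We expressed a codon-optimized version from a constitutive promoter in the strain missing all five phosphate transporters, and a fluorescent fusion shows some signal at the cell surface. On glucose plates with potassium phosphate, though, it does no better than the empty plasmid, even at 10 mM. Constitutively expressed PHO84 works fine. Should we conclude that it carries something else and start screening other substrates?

Try one more experiment first: run your phosphate series with and without 1 mM glycerol-3-phosphate (G3P). At present, an algal protein in a foreign membrane has to bring in all the phosphorus the yeast needs. It could be working and still fall short. G3P is an organic source that keeps this strain growing, which gives a modest transporter a chance to pull ahead of the empty plasmid.

You need eight kinds of plate, covering 0, 0.1, 1 and 10 mM KH₂PO₄ in both versions. Make them from phosphate-free yeast nitrogen base plus ammonium sulfate, your dropout mix, 2% glucose and 1.5% agarose (pH 5.8), and even out the potassium with KCl. Filter the G3P and add it once the medium has cooled, to limit breakdown. Leave out galactose if your stock has the inducible PHO84 rescue plasmid.

Put 1 mM G3P in your selective starter cultures as well. When they reach an OD₆₀₀ of 1, wash them and give them four hours without any phosphorus. Resuspend at 0.5, dilute in tenfold steps and spot 5 µL. Put your PHO84 control and both the mutant and wild type with empty plasmid on every plate. Keep them at 28°C, checking the G3P set around day three and the others until day six.

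Expect your negative control to grow on G3P. What matters is whether the diatom construct beats it on the same plate, at phosphate levels where your controls are well separated. If the lead is just as big with no phosphate added, you have not shown phosphate transport. If it needs phosphate, weak activity is plausible.

I can't promise success, as the track record is short and the dose has not been optimized. Follow up a lead with three or more biological replicates in 1 mM G3P plus 1 mM phosphate. Record about 28 hours of growth, and assay phosphorus per dry mass in washed cells taken at an OD₆₀₀ of 1. Both should exceed the empty plasmid. Radiotracer uptake would settle transport, although its role in the diatom would remain open.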